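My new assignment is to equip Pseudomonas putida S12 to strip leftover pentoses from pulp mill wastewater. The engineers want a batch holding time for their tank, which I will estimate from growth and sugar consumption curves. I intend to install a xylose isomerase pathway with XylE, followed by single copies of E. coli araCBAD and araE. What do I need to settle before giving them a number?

First I must compare araCBAD clones with and without araE, at least two each, timing lag separately from growth rate for up to a week at the wastewater's arabinose concentration. In P. taiwanensis with this xylose pathway, even single-copy, natively controlled araE causes long, erratic lags, which omitting it removes. If excess AraE is to blame, S12 might suffer too, inflating my holding time. Findings vary among labs, so I need my own curves. I'll base the estimate on araCBAD alone unless araE improves performance.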